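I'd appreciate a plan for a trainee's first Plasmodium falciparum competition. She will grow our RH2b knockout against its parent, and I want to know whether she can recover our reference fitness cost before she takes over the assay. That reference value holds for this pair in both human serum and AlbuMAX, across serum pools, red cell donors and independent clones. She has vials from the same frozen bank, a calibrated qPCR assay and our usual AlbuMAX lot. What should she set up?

The cost measured in a competition belongs to the lines and the medium together, and for an invasion ligand it can be far larger in human serum than in AlbuMAX. That is why an uncharacterized knockout should be competed in both. Your pair is already known to behave alike in the two, and she is using the same bank, so she can go ahead in AlbuMAX alone.

Have her prepare RPMI 1640 with HEPES, glutamine, hypoxanthine and 0.5% AlbuMAX II, reserving enough of one lot for the whole run. She should thaw the lines and grow them separately until both have multiplied steadily for at least two cycles. Otherwise, uneven recovery from freezing could pass for a fitness difference.

Next, she should synchronize them, count carefully and combine equal numbers of rings in triplicate wells. Each well holds 5 mL at 5% hematocrit and 1% parasitemia. The wells need fresh medium daily and regular dilution back to 1%, all with the same red cells. She should save a pellet at the start and every 48 hours for seven or eight cycles.

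Known DNA mixtures belong on each qPCR plate beside her samples. From each knockout fraction p within the quantifiable range, she calculates ln[p/(1−p)] and regresses it on cycle number, one well at a time. The negative of the slope is s, and she reports the mean and standard error with the medium stated.

Decide beforehand how close to the reference she must come, using your normal variation between runs. If she misses, examine staging, dilution records and the qPCR standards first. If she matches it, she is ready to take over. She will need a serum arm when she starts on a different knockout or strain pair.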